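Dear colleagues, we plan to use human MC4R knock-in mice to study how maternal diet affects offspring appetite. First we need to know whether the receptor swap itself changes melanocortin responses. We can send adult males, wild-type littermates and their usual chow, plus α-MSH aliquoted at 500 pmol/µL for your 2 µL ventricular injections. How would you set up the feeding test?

Thank you for the details. Used undiluted, those aliquots would deliver 1 nmol, a very forceful stimulus. Pushing that hard can bring a partly disabled pathway to the same endpoint as an intact one. Parasitologists see a similar pattern when strong interferon treatment obscures a kinase's ability to keep defence proteins off parasite vacuoles, possibly by supplying more protein than it can handle.

For you, excess peptide could obscure a weak receptor, and you might later blame maternal diet for a deficit that belongs to the line.

Although α-MSH is the natural ligand, it can make a less sensitive human MC4R look normal at just 200 pmol, whereas about 40 pmol separates the genotypes. We would dilute your stock to 20 and 100 pmol/µL and compare 2 µL of each with vehicle over five hours. First we would confirm in wild-type littermates that the weaker solution is near the minimum that works consistently, shifting both concentrations if necessary.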